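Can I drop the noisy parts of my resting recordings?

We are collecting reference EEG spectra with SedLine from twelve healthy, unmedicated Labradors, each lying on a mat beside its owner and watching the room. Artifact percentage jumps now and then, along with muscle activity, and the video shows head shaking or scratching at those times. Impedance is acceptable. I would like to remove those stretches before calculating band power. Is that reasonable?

Recordings like these arise because scalp electrodes pick up jaw and ear muscles, as well as lead motion, on top of a much smaller brain signal. A shake or scratch swamps the EEG, and the monitor flags it.

Removing flagged stretches becomes risky when anesthesia is deep enough for burst suppression. SedLine can then flag nearly flat EEG in a still dog, though heavy suppression can also pass with little artifact. On limited evidence, the flagging is more pronounced with sevoflurane than with isoflurane or propofol, for reasons unknown. In that setting you would consult the raw trace, suppression ratio and muscle activity before deleting anything.

Your Labradors are awake and unmedicated, so there is no anesthetic suppression to lose. The video and muscle activity already explain the flags.

Go ahead with your cleaning. Apply one rejection rule to all dogs, remove the contaminated epochs with a short margin on each side, and calculate band power per dog before averaging. Report how much usable recording each animal contributed.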